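When does a positive identification count the wrong thing?

Routine typing of Staphylococcus aureus reads just seven conserved genes. A mouse's own bacteria can match an introduced strain at all seven, making a failed inoculation look successful until finer typing separates the two.

In inflamed mouse skin, macrophages share their appearance and several markers with cells of probably different ancestry. Adding another shared marker leaves the overcount intact, whereas staining for Ly6G, which the other cells carry, exposes it. Both identifications rely on shared features.

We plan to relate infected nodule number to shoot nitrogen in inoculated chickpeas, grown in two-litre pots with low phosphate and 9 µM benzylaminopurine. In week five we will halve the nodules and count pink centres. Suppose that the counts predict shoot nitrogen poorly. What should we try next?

One feature defines this count under changed conditions, so any newcomer sharing it gets included.

| Target | Identifier | Also counted |
|---|---|---|
| Introduced strain | Sequence type | Residents |
| Macrophages | Standard markers | Ly6G-positive cells |
| Infected nodules | Pink centre | Cytokinin-induced pseudonodules |

Inflated counts could obscure the relationship and make the rhizobia seem ineffective.

Mature chickpea pseudonodules can be pink without rhizobia, and can share peripheral vasculature too, so rescore from the cells. Section structures centrally, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Repeat the analysis counting only those with large central cells whose contents stain dark purple.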